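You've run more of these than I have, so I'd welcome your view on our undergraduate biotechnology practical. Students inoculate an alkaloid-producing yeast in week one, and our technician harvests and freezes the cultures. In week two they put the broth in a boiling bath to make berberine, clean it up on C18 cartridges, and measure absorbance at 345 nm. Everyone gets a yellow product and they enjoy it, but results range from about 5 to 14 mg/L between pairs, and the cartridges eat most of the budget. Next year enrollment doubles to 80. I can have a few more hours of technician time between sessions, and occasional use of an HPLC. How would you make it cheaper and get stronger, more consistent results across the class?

I'd drop the cartridges and have the technician heat the broth between sessions. The precursor, canadine, largely disappears within hours, but berberine forms much more slowly, probably through partly oxidized intermediates. Heating to a plateau could give severalfold more than a class-length boil, with less scatter.

1. Inoculate from one starter, then have the technician pool, clarify and aliquot the harvest.
2. Yields vary between broths, so pilot 0, 4, 12, 24, 36 and 48 hours in a 98 °C dry block. Use HPLC to find where berberine plateaus, planning on about 36 hours.
3. Heat equal volumes in screw-cap tubes for that time, keeping some unheated so students can subtract berberine already present.
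4. Have students spin and read at 345 nm against identically treated nonproducer broth, with shared standards in that broth.

Compare several samples by HPLC beforehand, because heated medium and other alkaloids also absorb. If background dominates, try defined medium or a batch cleanup with loose C18. Keep spare converted broth so every pair gets a yellow result.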